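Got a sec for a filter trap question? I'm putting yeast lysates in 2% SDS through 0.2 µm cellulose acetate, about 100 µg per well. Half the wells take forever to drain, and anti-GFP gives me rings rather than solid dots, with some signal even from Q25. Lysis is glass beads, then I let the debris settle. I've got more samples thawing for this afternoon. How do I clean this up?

Your wells are probably clogging, since settling leaves cells and wall fragments that trap even Q25 and divert flow to the rim.

Spin today's lysates at 800 g for 3 minutes at 4°C, transfer the supernatant and repeat. Avoid hard spins, which pellet aggregates. If it's stringy, treat with Benzonase and magnesium before adding SDS.

Heat in 2% SDS with 50 mM DTT for 3 to 5 minutes at 95°C, then keep at room temperature so the SDS stays dissolved. Load 25, 5 and 1 µg in 200 µL each, since 100 µg may be overloading it.

Prewet the membrane and backing paper, clear bubbles (another cause of rings), apply gentle vacuum and wash three times with 0.1% SDS. Use the highest load that leaves Q25 blank.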